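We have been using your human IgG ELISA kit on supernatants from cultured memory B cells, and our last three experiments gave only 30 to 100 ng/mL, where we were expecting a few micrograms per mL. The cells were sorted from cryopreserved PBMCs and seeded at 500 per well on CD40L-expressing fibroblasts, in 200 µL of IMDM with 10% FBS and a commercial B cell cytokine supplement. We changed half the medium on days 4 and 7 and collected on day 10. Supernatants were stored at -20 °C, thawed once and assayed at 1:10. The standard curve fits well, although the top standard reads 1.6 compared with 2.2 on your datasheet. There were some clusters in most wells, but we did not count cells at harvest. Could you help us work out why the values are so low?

The most likely explanation is that the cultures are making little IgG. A top standard of 1.6 rather than 2.2 is common with differences in temperature or development time, and affects samples and standards alike. First, check that your results include the tenfold dilution factor, since omitting it would explain much of the gap. Then consider these causes in order.

1. The supplement may not drive enough differentiation. Some are designed mainly for expansion, so ask the supplier whether yours contains IL-21. Try 50 ng/mL IL-21 plus 50 to 100 U/mL IL-2, replenished at each feed.
2. The cells may be expanding poorly. By day 10, 500 cells should have become tens of thousands. If they haven't, check the feeders for CD40L expression and mycoplasma, and aim for PBMC viability above 80% after thawing. Ask whether the supplement contains IL-4 too. In cultures with IL-21, it can reduce survival and yield, especially on feeders with high CD40L, and you don't need it for IgG secretion.
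3. The harvest may be early. Most IgG accumulates late, and each feed removes half. Collecting on day 12 to 14 should help, although this alone is unlikely to close the gap.
4. The assay may be under-reading your samples. This is less likely, but is the quickest to test.

To do that, run a stored supernatant at 1:10, 1:100 and 1:1,000 against freshly prepared standard. Also spike a mid-range amount of standard into diluted supernatant and unused complete medium, with unspiked controls. Recovery of 80 to 120% and agreement between in-range dilutions would point to the culture. If corrected values rise with dilution, you have interference or excess IgG, and should dilute further. Human serum, at roughly 7 to 16 mg/mL IgG before dilution, makes a useful independent check of the standard.

In your next culture, compare your supplement with IL-21 plus IL-2 using the same donor. On day 10, count live CD19+ cells and stain for CD27 and CD38. Few cells suggests a feeder or survival problem, while plenty of cells with few CD27-high CD38-high plasmablasts implicates the cytokines, as does poor growth only with the supplement. If both conditions grow poorly, try fresh feeders or multimeric soluble CD40L.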